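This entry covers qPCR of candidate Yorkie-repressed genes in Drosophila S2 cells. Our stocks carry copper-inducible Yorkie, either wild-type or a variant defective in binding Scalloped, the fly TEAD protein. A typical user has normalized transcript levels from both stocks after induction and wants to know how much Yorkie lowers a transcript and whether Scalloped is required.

Each reading combines the stock's starting expression, its response to copper and the induced protein's activity. A binding mutant keeps other partners and can contribute activity too. Comparable human YAP1 mutants can raise transcripts that wild-type lowers in Merkel carcinoma cells. Whether Yorkie does this needs checking.

1. Include copper-inducible GFP in the same vector, because neither Yorkie stock is a guaranteed neutral reference.

2. Split every stock into treated and untreated cultures, and harvest before viability declines. Compute log2(treated/untreated) to cancel starting differences.

3. Verify that both proteins are expressed and only wild-type activates a Scalloped reporter. This confirms the intended defect, though other activities may remain.

4. Subtract GFP's log ratio from each Yorkie log ratio, and test the two results separately and two-sided. Using the mutant as the denominator would count any increase it causes as extra repression.

5. Quote repression from the wild-type result. An unchanged or increased transcript with the mutant supports Scalloped dependence, whereas matching decreases point to stress or another partner.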